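How far can a number travel between molecules? In E. coli, start codons ranked for strength on one gene can change order on another, probably because of mRNA folding and nearby alternative starts. A borrowed ranking can therefore exclude useful variants.

Likewise, some editors remove RNA methyl marks far from their guide's binding site, but one joining inactive LwaCas13a to the ALKBH5 catalytic domain can fail unless the guide covers the mark, possibly because the domain binds RNA weakly. Both expectations carry hidden properties of their source.

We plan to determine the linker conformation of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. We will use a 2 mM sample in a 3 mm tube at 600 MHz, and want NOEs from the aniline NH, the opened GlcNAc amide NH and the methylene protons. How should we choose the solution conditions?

Seeing both NH protons means balancing two rates, and tabulated rates describe other molecules. Generic exchange constants are our codon ranking or editing range, and the linker is the new construct. They suggest pH 7.5 to 8, with the amide lost above 9, so trusting them could cost restraints. The reported optimum, known for this compound alone, is 9.4, probably because the aniline still exchanges by protonation in mild base while the amide tolerates more base than expected.

1. Dissolve in 95% H2O and 5% D2O.
2. Record 1D spectra from pH 6 to about 10 at the NOESY temperature, sampling closely above 8.5.
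3. Collect the NOESY where the weaker linker NH is best.
4. Compare proton and carbon shifts with those at pH 6, and extend the structure across that range only if they agree.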